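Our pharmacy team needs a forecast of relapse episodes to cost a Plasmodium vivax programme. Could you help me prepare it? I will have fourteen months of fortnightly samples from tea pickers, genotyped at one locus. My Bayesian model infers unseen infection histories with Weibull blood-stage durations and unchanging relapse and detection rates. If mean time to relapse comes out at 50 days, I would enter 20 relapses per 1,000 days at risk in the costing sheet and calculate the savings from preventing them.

Your entry is 1,000 divided by time to relapse, so a time that is too short inflates the promised savings. In simulations of vivax cohorts typed at one locus, your type of model does underestimate that time, along with blood-stage duration. Purely as arithmetic, a true value of 100 days would halve your entry.

Before filling in the sheet, build a few synthetic cohorts with the pickers' sampling dates, your detectability and fitted Weibull shape, and a known relapse time of 50 days. Do this at your estimated blood-stage duration and again at around three times it, to see what the model makes of long infections. Keep your priors, refit, and compare both times with those you set.

If both sets return the right values, use 20 with its credible interval. If relapse time misses badly in both directions, tell the team that it is poorly identified and offers no bound. If it returns short, report 50 days as a probable lower bound, and enter 20 relapses per 1,000 days at risk as a probable ceiling.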